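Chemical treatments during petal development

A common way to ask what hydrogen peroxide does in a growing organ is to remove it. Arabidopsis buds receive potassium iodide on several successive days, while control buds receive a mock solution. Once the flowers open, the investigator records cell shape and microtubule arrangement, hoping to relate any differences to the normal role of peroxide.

Such data arise from cells that have had days to adjust to the scavenger. Peroxide appears to limit superoxide accumulation, by a mechanism unknown in petals, and repeated iodide leaves mature petals with a higher superoxide signal. Checking peroxide alone conceals this shift in balance.

Both species should therefore be stained. Collect stage 14 petals from mock, iodide and 5 mM n-propyl gallate groups. Incubate siblings for 30 minutes in either 40 µM dihydroethidium (DHE), for superoxide, or 10 µM CM-H2DCFDA, for peroxide, in 50 mM phosphate buffer at pH 7.4. Wash CM-H2DCFDA samples three times. Establish DHE gain on iodide petals to avoid saturation, and CM-H2DCFDA gain on mock. With settings held constant, measure the central adaxial blade and express background-corrected intensities relative to mock.

Iodide should brighten DHE and dim CM-H2DCFDA, whereas propyl gallate should dim DHE. Laboratories do not all agree, so verify the response locally. Where both signals change, the phenotype may reflect peroxide loss, superoxide gain or their combination.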